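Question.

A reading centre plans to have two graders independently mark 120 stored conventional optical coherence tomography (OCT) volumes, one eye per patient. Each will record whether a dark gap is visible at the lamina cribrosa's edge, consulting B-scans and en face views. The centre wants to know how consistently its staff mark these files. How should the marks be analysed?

Model answer. Correlation between fellow eyes is no concern, because each patient contributes only one.

More interestingly, both graders rely on the same source, and a flaw there can make them wrong together. Similarly, two ways of disabling a fly gene can both sicken flies that don't need it, possibly through separate artifacts with one appearance. In conventional OCT, scleral birefringence can create a dark band that both graders would take for disinsertion.

That misleads only when agreement is offered as evidence about tissue. Here the question is whether people mark the same pictures alike, and a visible band is visible whatever produced it. Claiming disinsertion would require polarization-independent imaging, but measuring consistency does not. Keep all 120 volumes, tabulate the paired marks, and report percentage agreement and Cohen's kappa with a confidence interval.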